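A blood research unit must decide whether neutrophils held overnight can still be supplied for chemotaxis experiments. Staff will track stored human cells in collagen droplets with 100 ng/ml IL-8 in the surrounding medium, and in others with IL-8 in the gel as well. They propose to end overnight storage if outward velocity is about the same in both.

**1. Would similar velocities show that storage destroys chemotaxis?**

No. Human neutrophils move slightly outward even when IL-8 is equal in both compartments. If stored cells retain only weak steering, taking that drift away could make it seem absent.

**2. Why do they drift, and does the reason change the plan?**

The drift is established, but its cause is not. Collagen may adsorb IL-8 and create a faint outward gradient, making subtraction an overcorrection. Alternatively, droplet shape or aligned fibers may bias moving cells, making subtraction right. Unstimulated cells barely move, so they cannot settle this. The cause affects which estimate is better, but the plan is the same for both.

**3. What should staff base the decision on?**

They should add IL-8-free droplets and reversed ones, with IL-8 only in the gel, and judge direction against those. Uniform versus IL-8-free tests speed, with uniform drift reported separately. If subtracting the two controls gives conflicting verdicts, they should accept that steering survives only when reversed cells consistently travel inward. Otherwise, they should record it as unresolved and supply fresh cells meanwhile.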